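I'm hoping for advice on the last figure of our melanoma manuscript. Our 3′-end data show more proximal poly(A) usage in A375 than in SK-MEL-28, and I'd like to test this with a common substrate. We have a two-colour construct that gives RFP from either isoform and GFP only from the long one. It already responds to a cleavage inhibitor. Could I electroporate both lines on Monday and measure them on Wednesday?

Allow about three weeks after cloning, and put the construct into the genome first. Freshly delivered plasmid can blur the very difference you want to see, and an inhibitor response does not rule that out. Reducing the DNA dose is no proven fix.

Move it into a doxycycline-inducible piggyBac vector with rtTA and drug resistance, using weak proximal and strong distal sites. Prepare a proximal-site deletion too. Deliver each with transposase, raising three independent mixed populations per line. Select for about a fortnight, until unselected cells that received no transposase no longer light up with doxycycline.

Induce everything together and measure at roughly 48 hours, having checked ratio stability over 24–72 hours. For each population, subtract its line's deletion value from the median log2(RFP/GFP) of red-positive cells. Use populations as replicates.

If the reporter follows your endogenous genes, A375 will score higher. This approach has had little testing across lines, so show your 3′-end data beside it, intronic sites included.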